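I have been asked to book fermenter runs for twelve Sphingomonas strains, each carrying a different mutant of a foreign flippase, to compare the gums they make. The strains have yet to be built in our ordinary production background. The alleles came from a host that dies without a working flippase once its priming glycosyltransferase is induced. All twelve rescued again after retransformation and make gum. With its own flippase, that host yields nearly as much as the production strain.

The usual plan would book twelve runs, but that assumes rescue carries over to native expression of the priming enzyme. The reassuring yield was measured with an efficient flippase, so it cannot tell me how much extra burden a weak one will face. Most of these strains might not grow.

Before booking, I need to do the following.

1. Compare each variant's gum per cell mass, colony size and cell shape with the production strain and the selection host carrying its own flippase.
2. Give the production strain an inducible spare of its flippase, leaving the priming gene alone.
3. With the spare induced, so that I avoid selecting suppressors, put each allele at the native flippase locus, keeping the promoter and ribosome-binding site.
4. Plate dilutions with and without inducer, beside native and unmutated foreign flippase controls. This is the deciding test, and I want healthy colonies in similar numbers on both plates.
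5. Delete the spare from those that pass, to exclude leakage, and confirm gum production.

Only then will I know how many runs to book.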